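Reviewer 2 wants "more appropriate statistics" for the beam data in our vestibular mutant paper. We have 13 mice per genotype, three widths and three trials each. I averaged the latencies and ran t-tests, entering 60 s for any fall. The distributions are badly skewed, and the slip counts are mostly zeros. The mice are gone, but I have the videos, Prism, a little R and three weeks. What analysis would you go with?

I'd fit mixed models to the individual trials in R, with genotype, width and their interaction as fixed effects and mouse as a random effect.

- For slips, use a negative binomial model in glmmTMB, which usually accommodates the zeros. Check the fit with DHARMa.
- For latency, analyse log times from completed crossings. Drop the 60 s substitution, since a fall isn't a slow crossing.
- For falls, use a binomial model, or Fisher's test on mice that ever fell if falls are rare. Report these beside latency, which now omits the worst trials.
- If any mice drag their bellies or clasp the beam, score trials blind as walk, crawl or fail, and model walked out of attempted as binomial. Crawling can leave times looking normal, though this varies between lines, so compare crawled and walked times at each width.

If falls cut many trials short, get distance travelled from the videos and use its log as an offset for slips. Should the models not converge, Mann-Whitney tests on per-mouse summaries, Holm-corrected across widths, are defensible. Plot every mouse and give effect sizes with confidence intervals.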